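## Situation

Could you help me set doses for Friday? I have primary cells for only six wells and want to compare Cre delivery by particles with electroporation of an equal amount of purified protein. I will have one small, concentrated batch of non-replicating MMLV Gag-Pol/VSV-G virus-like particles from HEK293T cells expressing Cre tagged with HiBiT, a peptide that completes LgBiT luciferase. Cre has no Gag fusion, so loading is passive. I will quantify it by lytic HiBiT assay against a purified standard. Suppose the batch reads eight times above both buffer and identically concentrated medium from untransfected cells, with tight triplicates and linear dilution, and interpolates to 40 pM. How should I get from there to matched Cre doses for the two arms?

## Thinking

Taken at face value, 40 pM is 4 femtomoles in 100 microlitres, or about 0.16 nanograms of Cre. Matching that is simple arithmetic, provided that the light comes from Cre-HiBiT inside particles. Neither blank tests this, because neither contains particles.

Tight triplicates exclude pipetting noise, and the concentrated medium excludes ordinary cell secretions. Linear dilution argues against saturation, but any background supplied by the particles would also dilute linearly. Could they supply enough? A preparation with a hundred billion particles per millilitre, each holding roughly two thousand Gag molecules, contains about 300 nM Gag, nearly ten thousand times the apparent Cre. LgBiT is known to glow faintly alone and to accept weakly binding peptides, so very slight activation by an abundant viral protein could explain the entire reading. This is a possibility, not an established property of the batch.

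Passive loading could also give a real 40 pM, although at that illustrative particle count it would mean only one Cre per four particles. Even real Cre might be outside them, carried through concentration with debris. The signal is too small to favour packaged cargo with any confidence, and an error would leave the particle arm underdosed and make electroporation look unfairly good.

The plan is therefore to make a small parallel preparation of Gag-Pol/VSV-G particles with untagged Cre, concentrate it identically and assay it at matched capsid content. Small aliquots of both preparations should be treated with protease, with and without detergent, and the protease inactivated before the lytic assay. Only protected signal above the untagged particles counts as deliverable Cre.

If a clear excess remains, that concentration multiplied by the volume added per well sets the electroporation amount, with three wells per arm. Even then, the dose will be thousands of times below usual protein electroporation doses, so little recombination in either arm is a real risk. If no excess remains, or the control cannot be ready by Friday, there is no defensible matched dose, and the six wells should not be spent on this comparison.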